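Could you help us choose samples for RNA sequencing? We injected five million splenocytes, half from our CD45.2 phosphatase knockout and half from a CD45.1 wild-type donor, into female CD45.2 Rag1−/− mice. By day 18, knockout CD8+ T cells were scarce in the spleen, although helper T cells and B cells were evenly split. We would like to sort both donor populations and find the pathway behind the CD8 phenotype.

First establish that the phosphatase is responsible. Limited evidence shows that congenic background alone can put CD45.1 CD8+ cells two- to tenfold ahead in these hosts while sparing helper and B cells, so you might sequence a strain difference.

Repeat the transfer alongside an otherwise identical group receiving wild-type CD45.2 littermate cells plus the same competitors. Calculate each mouse's log2 fold change from input in the CD8+ CD45.2/CD45.1 ratio, then subtract the littermate average from the knockout average. Sequence if the confidence interval supports a remaining deficit, comparing CD45.2 cells from both groups.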